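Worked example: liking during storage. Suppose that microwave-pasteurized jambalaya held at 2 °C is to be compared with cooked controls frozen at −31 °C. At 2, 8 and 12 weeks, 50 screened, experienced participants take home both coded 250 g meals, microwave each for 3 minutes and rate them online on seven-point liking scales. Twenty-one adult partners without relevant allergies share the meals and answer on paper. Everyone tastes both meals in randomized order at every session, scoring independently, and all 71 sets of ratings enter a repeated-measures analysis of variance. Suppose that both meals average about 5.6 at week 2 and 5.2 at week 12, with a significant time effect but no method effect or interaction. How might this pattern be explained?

A liking score passes through storage, reheating, tasting and recording, and a shared decline of 0.4 points could enter at any of these stages.

In storage, the chilled meal can lose spice aroma, oxidise and undergo starch retrogradation, although reheating reverses some of the firming. At −31 °C, these changes should be very slow over ten weeks. Matching deterioration in both meals is possible, but would require a coincidence between very different rates. Home reheating adds variation, especially if the meals start at different temperatures, but the same procedure at each session should give a steady offset rather than a shared downward trend.

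At tasting, storage time is inseparable from session order. By week 12, participants are eating the same dish for the third time, so novelty may have faded and their use of the scale may have settled. This affects both meals equally, and a shift of 0.4 points is well within its plausible reach. The frozen control reveals exactly this kind of drift.

At recording, the partners might score differently because they are less experienced and answer on paper. However, each person rates both meals every time, so a generous or harsh scoring habit cancels from the method and time comparisons. To produce the whole decline, the 21 partners would need to drop about 1.4 points while everyone else stayed level. Nothing about paper forms or recruitment makes that likely, so pooling is reasonable.

The likeliest explanation is a modest change in the raters or the occasion, such as fading novelty, with little storage loss specific to the pasteurized meal. Slight ageing of both products is not excluded, but the time effect alone does not demonstrate it. The supported conclusion is that pasteurized jambalaya remained well liked through 12 weeks at 2 °C, with no detectable disadvantage against the frozen control.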